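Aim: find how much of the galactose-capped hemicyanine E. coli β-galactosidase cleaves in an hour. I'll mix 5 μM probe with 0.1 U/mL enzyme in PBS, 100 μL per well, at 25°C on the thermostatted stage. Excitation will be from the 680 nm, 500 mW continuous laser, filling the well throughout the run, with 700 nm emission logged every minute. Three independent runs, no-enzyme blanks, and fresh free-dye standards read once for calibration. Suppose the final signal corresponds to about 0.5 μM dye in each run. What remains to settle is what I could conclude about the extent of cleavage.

Taken directly, 0.5 μM dye from 5 μM probe means 10% cleavage, provided that the dye survives once formed. The standards are read only once, and the blanks contain capped probe that absorbs weakly at 680 nm, so neither tests that assumption.

Assuming a well of about 0.3 cm², 500 mW gives roughly 1.6 W/cm², or 5 × 10¹⁸ photons per cm² per second. With an extinction coefficient of roughly 50,000 to 100,000 M⁻¹ cm⁻¹, each dye molecule is excited 1,000 to 2,000 times a second, or about five million times an hour. A bleaching yield of only 2 × 10⁻⁷ would therefore matter. Plausible yields for such dyes, roughly 10⁻⁶ to 10⁻⁵, imply lifetimes of about one to fifteen minutes. The whole well is illuminated, leaving no reserve of unexposed dye. Dark decomposition in PBS and laser warming on a thermostatted stage are probably minor by comparison.

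Meanwhile, the well holds 0.5 nmol of probe and 0.01 U of enzyme, nominally enough to cleave 10 nmol of standard substrate per minute at saturation. Even at a hundredth of that rate, the probe would be largely consumed well within the hour. The final signal could easily be the remnant of nearly complete cleavage, and agreement between runs would only show that the bleaching is reproducible. A trace that peaks and falls would reveal this, while a plateau could reflect formation balancing destruction.

The result shows only that at least about 10% was cleaved, and the true extent is probably much greater. The reaction should be repeated in the dark and read with brief, strongly attenuated excitation, alongside free dye incubated identically. Exposing a dye standard to the original laser for an hour would confirm the loss, and HPLC of remaining probe in an unilluminated reaction would give the conversion independently.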